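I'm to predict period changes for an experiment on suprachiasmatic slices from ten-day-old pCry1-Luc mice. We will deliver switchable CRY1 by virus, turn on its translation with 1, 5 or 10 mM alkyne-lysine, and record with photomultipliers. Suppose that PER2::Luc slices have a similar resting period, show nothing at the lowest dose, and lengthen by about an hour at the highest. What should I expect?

Copying those figures would mean treating a labelled molecule and its bare counterpart as interchangeable. But added bulk or charge can reshape binding. I remember that a dye on an inhibitor of the enzyme BACE1 can make it much stronger or much weaker, depending on the dye, possibly by altering its contacts with the protein.

My labelled molecule is PER2, which binds the very protein we are adding. It is fused to luciferase in the reference line and native in ours. The dyes warn me that the error could go either way, so I have to rely on what is known of these mice: the fusion line responds less to CRY1, although the fusion hasn't been shown to be the reason. A straight copy would run low and write off a working dose.

I'll therefore add 0.7 to 1 h throughout. My forecast for pCry1-Luc is just under an hour at 1 mM, about an hour and a half at 5 mM, and up to roughly two hours at 10 mM. The evidence is narrow, so I'll ask for a pilot of both lines with a shared virus batch before we fix group sizes.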